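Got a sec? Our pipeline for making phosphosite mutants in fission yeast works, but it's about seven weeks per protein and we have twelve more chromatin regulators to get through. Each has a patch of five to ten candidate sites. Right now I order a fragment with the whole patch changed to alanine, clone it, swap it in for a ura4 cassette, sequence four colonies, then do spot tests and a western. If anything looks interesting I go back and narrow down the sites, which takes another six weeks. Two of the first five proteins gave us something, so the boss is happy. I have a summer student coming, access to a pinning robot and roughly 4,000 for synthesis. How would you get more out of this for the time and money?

I'd run all twelve as one batch and drop the cloning. Order each alanine patch as a linear fragment with 200 to 300 bp of homology on each side, amplify it, and transform directly into the ura4 strain, selecting on 5-FOA. Include a silent restriction site so you can screen by colony PCR and sequence just two positives. Start any missing ura4 strains now. For essential genes, or if most of those strains still need making, Cas9 editing with SpEDIT is the better route.

Where phosphorylation might release the protein from chromatin or a partner, also order a partial mutant up front: the conserved kinase-consensus sites, or each half if none stand out. Changing the whole patch may loosen binding enough to hide a release defect. How often is unclear, but give any of your three negatives that fit the same test.

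At roughly 100 per fragment, the full patches should cost about 1,200, plus up to 1,000 for partials. Your hit rate suggests four or five hits, so keep the remaining 1,800 for narrowing down. When one scores, order both half patches and the likeliest single sites together. Keep and test any partial recombinants too, since they give you mapping strains for free.

Have the student array two isolates per mutant with wild type and the viable deletions, then pin in quadruplicate onto TBZ, HU, MMS and camptothecin, and at high and low temperatures. The deletions show which conditions matter for each protein. Add an ade6 silencing reporter, because chromatin mutants often grow normally.

Confirm hits by hand spotting, and do their westerns before mapping so you don't spend six weeks on an unstable protein.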